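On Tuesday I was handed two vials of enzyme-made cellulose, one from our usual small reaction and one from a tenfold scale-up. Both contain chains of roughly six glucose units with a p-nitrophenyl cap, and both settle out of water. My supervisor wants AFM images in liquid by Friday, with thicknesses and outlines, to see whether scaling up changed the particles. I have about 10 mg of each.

My first instinct is graphite, since the aromatic cap might stick to it. But sticking is not enough. On graphite I should expect squashy round patches and streaky tracking, and I might blame the scale-up for them. Would height warn me? Six upright units at 0.5 nm each, plus the cap, make roughly 3.5 to 4 nm, and either support would give something close to that.

So I need fresh mica for both vials, to get rigid sheets I can outline. I am tempted to let a dilute drop adsorb while wet, but that route is untested. Tonight I will spread 60 µL at 4 mg/mL on a square centimetre and leave it for 16 hours. Tomorrow I will rinse, add a hydrophobic border and, once it sets, cover the sample with 220 µL of 50 mM sodium acetate, pH 5.0.

I will tap lightly, skip the piles and rescan single sheets. The evidence here is slim, and I cannot tell what drying does, so my captions must state the support and preparation.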